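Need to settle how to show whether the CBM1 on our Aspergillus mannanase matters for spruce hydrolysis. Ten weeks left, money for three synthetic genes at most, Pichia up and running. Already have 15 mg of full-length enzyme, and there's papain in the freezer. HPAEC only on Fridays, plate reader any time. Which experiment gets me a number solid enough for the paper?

Compare full-length and CBM-deleted enzyme on spruce, and report the ratio of molar doses needed to reach the same mannan conversion. Order the core without its linker now, ending a few residues past its last modelled helix to protect stability. Order the core with its linker too, plus full-length if yours wasn't made in Pichia. Otherwise, a third gene with the CBM's binding-face aromatics changed to alanine would tie any effect to binding.

Allow five weeks for protein, piloting the assay with your stock meanwhile. Confirm similar activity on locust bean gum and stability under assay conditions. Then run five doses spanning a hundredfold, in triplicate, at 1 to 2% solids for 24 hours, with two preps each. Read reducing sugars by PAHBAH, and confirm key points by HPAEC after acid hydrolysis of the supernatants.

A leftover glycosylated linker can hinder the core, inflating the CBM's apparent benefit. Linkers vary, so report both ratios, leading with the bare core's if the linker hurts.

Keep papain for if expression fails, since ragged cuts and leftover full-length would blur the number.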